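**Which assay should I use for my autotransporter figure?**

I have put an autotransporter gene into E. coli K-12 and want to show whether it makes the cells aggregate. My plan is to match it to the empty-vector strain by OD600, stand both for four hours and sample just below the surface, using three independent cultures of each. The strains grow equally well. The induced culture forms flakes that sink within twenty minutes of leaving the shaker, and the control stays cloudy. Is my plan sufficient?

**Best answer:** Those sinking flakes show that your cells already find each other and stick in suspension, which is exactly what settling measures. Standing tubes can mislead when neither strain clumps, because some proteins hold cells together only after they have been packed. In that case, you would spin them down and time the dispersal of the undisturbed pellet on a roller before claiming no effect. You have no such negative to explain, so go ahead. Plot upper-layer OD as a fraction of its starting value, and compare strains using your independent cultures as replicates.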